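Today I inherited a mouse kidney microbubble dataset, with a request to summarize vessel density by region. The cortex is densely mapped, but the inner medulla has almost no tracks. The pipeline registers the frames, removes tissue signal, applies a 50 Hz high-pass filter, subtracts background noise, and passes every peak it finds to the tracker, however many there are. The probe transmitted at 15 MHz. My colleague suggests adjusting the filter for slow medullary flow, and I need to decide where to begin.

I will lower the filter cutoff and reconstruct again, as suggested. The suppressed axial speeds lie below sound speed × cutoff / (2 × transmit frequency), roughly 2.5 mm/s here, which could include much medullary flow.

Had the pipeline retained only a fixed number of bright peaks per frame, I would first lift that restriction, since it can erase a faint bed beside a bright one. Here every peak reaches the tracker, so that cause is excluded. I will try 20 Hz, corresponding to about 1 mm/s, and watch for returning tissue signal.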